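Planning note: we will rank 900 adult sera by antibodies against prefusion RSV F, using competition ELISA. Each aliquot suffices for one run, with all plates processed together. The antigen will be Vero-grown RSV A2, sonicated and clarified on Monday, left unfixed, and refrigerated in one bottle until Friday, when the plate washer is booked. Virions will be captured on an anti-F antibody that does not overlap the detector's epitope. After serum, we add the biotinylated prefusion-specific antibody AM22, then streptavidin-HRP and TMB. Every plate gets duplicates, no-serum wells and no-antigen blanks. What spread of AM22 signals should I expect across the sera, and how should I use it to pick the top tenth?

Serum antibodies that block AM22 lower the signal, so your strongest sera will give the palest wells. Nearly all adults have been infected with RSV, so with good antigen and a suitable dilution I would expect a continuous spread of inhibition, with few true negatives. Its width depends on how much AM22 binds without serum.

The capture antibody should not interfere, since its epitope is separate, and duplicates and no-serum wells handle ordinary pipetting and plate variation. The weaker point is what reaches those plates. Prefusion F is metastable and flips irreversibly to the postfusion form, which AM22 does not recognize. Your virions will be sonicated and then sit unfixed and unstabilized for four days. Refrigeration slows conversion, but RSV keeps poorly in the fridge, and I cannot say what fraction will survive. If your capture antibody binds both forms, converted material will also occupy the plate while contributing no signal.

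Using one bottle makes that loss equal across plates, so a modest loss could leave the ranking intact. A large loss would push the no-serum wells toward the blanks and compress all the sera into a range comparable to duplicate noise. Normalization cannot recover that information, and your controls would reveal the problem only after all 900 aliquots were spent.

I therefore can't give you a trustworthy numerical spread, and the Monday preparation carries a real risk of making the top tenth largely arbitrary. Time the harvest so that you prepare the antigen on Friday. Before committing the study sera, run one hand-washed plate of that batch with dilutions of a few expendable adult sera, proceeding only if AM22 binds well above the blanks and at a dilution where strong sera remain distinguishable. Then calculate each serum's inhibition as one minus its blank-subtracted mean divided by that plate's blank-subtracted no-serum mean, and take the 90 highest. These will be the best AM22 competitors, a proxy for prefusion-specific antibody.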